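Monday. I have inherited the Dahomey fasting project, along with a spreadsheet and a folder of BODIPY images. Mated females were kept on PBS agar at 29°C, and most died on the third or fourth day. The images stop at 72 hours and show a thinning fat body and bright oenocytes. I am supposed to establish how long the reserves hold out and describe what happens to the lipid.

I could just quote the median, but that assumes they died because the fuel was gone. PBS also leaves them without trace metals and gives them plenty of sodium chloride. They can die days early on it. A thinning fat body tells me only that they were drawing on it.

So my priority is a rerun on the mineral part of the holidic diet, where the hardiest might manage about ten days at this temperature. I shouldn't expect that as a median.

Here is the litre as I remember it, to be checked before weighing. I'll autoclave 20 g agar in about 850 mL purified water and wait for roughly 60°C. Next comes 100 mL sterile buffer, containing 3 g KH₂PO₄, 1 g NaHCO₃ and 3 mL glacial acetic acid. From their own stocks I'll pipette 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then make up the volume. The diet's remaining ingredients stay out.

I'll need 15 mated females a vial, 65% humidity, fresh vials every other day and counts at both ends of the day.

Will it hold for Dahomey? There isn't much evidence, so PBS and water agar go alongside. The acid brings about 10 kcal/L, probably unimportant, but I'll include a batch without it at equal pH. If that outlasts PBS, the spreadsheet wasn't measuring reserves alone, though I still won't know whether minerals, pH or salt made the difference.

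The images probably end before the turn. Those bright oenocytes should fade later, with little droplets appearing in the adjacent fat body after day five or so. I'll size the dissection cohort from a pilot to reach day seven at minimum.

Finally, I need triglyceride and glycogen from nearly dead flies before calling them empty. Whatever figure I report gets its medium, strain, sex and temperature attached.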